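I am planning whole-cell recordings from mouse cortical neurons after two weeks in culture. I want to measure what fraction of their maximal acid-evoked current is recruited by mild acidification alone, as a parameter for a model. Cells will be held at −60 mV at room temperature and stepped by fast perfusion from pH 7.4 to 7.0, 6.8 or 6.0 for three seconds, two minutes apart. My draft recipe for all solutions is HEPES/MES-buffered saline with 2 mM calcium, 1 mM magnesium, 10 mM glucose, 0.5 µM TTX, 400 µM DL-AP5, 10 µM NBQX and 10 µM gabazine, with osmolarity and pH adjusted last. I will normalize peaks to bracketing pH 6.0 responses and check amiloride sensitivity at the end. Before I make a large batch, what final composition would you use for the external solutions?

Your pH 7.0 and 6.8 steps sit on the steep foot of the activation curve for acid-sensing channels, while pH 6.0 is much nearer the top. A shift of only 0.1 pH unit could change the smallest response about twofold and barely move the reference. Normalization will therefore handle rundown, but it will preserve any bias from an ingredient that changes proton sensitivity.

Calcium and magnesium affect that sensitivity, but yours are conventional concentrations that you can hold constant and specify in the model. HEPES and MES cover the range and bind these ions weakly. Two minutes should allow adequate recovery, which your bracketing responses will check. I see little reason to suspect TTX, NBQX or gabazine at these doses.

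The AP5 deserves more thought, because 400 µM is a lot of an amino acid bearing a phosphonate. It cannot remove much of your 3 mM calcium and magnesium. However, it outnumbers the trace zinc in ordinary saline by a thousandfold or more, and such zinc can inhibit ASIC1a, so even weak binding could relieve some inhibition. As a glutamate analogue, it might also act on the channel directly. I cannot predict the size of either effect, but potentiation would inflate the fraction you attribute to mild acid alone. Amiloride would still block that current, so your final check would look reassuring.

What would you lose by omitting it? Very little, since you add neither glutamate nor glycine, TTX suppresses release, and fast perfusion clears what escapes. Magnesium blocks most NMDA current at −60 mV, and acidification inhibits it further. I am more certain that AP5 is unnecessary than that it would distort your result, but that is enough to decide.

I would leave it out and use 140 mM NaCl, 5 mM KCl, 2 mM CaCl₂, 1 mM MgCl₂, and 10 mM each of HEPES, MES and glucose, with 0.5 µM TTX, 10 µM NBQX and 10 µM gabazine. Adjust pH at recording temperature and match osmolarity last.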